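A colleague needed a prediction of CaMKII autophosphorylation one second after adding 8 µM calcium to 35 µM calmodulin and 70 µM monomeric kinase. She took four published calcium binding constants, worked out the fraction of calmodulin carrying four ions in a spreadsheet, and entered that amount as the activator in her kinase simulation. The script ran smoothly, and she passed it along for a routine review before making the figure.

Calmodulin outnumbers calcium ions here, and the reaction lasts only one second. Its fast-releasing N-lobe and slow-filling C-lobe will seldom be full together, so her equilibrium spreadsheet could inflate phosphorylation a hundredfold or more. Excluding partly loaded calmodulin from binding offsets only about three- to fourfold. She should simulate each lobe's calcium binding and release over time, on and off the kinase, with total calcium fixed and every state allowed to bind. Those error estimates rest on simulations alone, so she should compare both versions at her concentrations.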